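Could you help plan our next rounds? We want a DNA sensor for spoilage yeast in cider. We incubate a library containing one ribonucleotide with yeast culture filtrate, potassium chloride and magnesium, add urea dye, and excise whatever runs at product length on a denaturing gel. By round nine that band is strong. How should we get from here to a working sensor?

Ordinarily you would keep excising that band, but this also enriches intact guanine-rich strands that fold in carried-over salt and run fast despite urea. How often they take over is unknown, so check yours. Elute the band, heat it without salt and rerun it immediately. Anything returning to full length was never cut.

In every round, quench with twofold EDTA over divalent metals, ethanol-precipitate, wash with 70% ethanol and dissolve in 7 M urea with EDTA and no added salt. Heat at 90 °C for five minutes and load immediately, because cooling permits refolding. Confirm both fragments before developing a sensor.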